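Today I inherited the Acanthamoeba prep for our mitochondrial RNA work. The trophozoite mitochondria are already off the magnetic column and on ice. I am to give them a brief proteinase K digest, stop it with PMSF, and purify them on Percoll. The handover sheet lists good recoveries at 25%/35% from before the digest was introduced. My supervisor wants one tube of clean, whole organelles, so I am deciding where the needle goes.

I should aim one interface lower, at 35%/50%, which means making sure that 2 mL of isotonic 50% Percoll sits beneath my 2 mL of 35% and 4 mL of 25%.

My first instinct was to look higher, since the enzyme might knock off the beads. But undigested mitochondria stop at the same boundary whether they carry beads or not. What probably matters is the foreign membrane stuck to them. It is light, so cutting it loose leaves a denser particle. Following the sheet could hand my supervisor mostly debris.

I'll hold back some undigested suspension and spin it in parallel, at about 42,000 g for 60 minutes at 4 °C in the swing-out rotor. That is my check, since the float idea is unproven and our strain might behave differently. Then I'll go through the side wall for about 2 mL, keep the upper interface too, and wash both. Before labelling anything clean or whole, I want organelle marker blots on each and evidence that an intermembrane-space protein stayed protected.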